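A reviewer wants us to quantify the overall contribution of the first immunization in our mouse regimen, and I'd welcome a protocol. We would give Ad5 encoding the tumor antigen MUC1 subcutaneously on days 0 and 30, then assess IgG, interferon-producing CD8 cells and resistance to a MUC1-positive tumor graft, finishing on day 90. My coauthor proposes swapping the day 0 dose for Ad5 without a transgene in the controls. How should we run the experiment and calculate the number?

The reviewer's number should come from controls given buffer on day 0 and vaccine on day 30. Your coauthor's controls answer a narrower question, namely what MUC1 in the first dose adds once vector exposure is held constant. Mice that have encountered Ad5 usually make smaller antibody and CD8 responses to its next payload, and sometimes none, so using them as the reference tends to give the first immunization too much credit.

Start by assigning animals randomly to these arms.

| Arm | Day 0 | Day 30 |
|---|---|---|
| A | Ad5-MUC1 | Ad5-MUC1 |
| B | Buffer | Ad5-MUC1 |
| C | Transgene-free Ad5 | Ad5-MUC1 |
| D | Buffer | Buffer |

Assay IgG and CD8 cells on day 44 and day 90. Graft every arm after the day 44 bleed, and score resistance relative to D.

For each measurement, subtract B from A to obtain the overall contribution. Then show its two components: C−B for the vector and A−C for the transgene. If you analyze log titers, convert these differences back to fold changes.

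Next, examine C−B with two-sided tests and confidence intervals. Suppression depends on dose, route and the level of vector immunity, and laboratories using comparable regimens reach different results, so establish it in your own mice. Do this for all three measurements, as they can diverge. With Friend virus antigens in CB6F1 mice, for instance, earlier Ad5 can abolish CD8 responses while raising binding antibodies, and the rise remains unexplained.

If C falls below B, your coauthor's comparison runs high by that gap. If C exceeds B, it runs low. If the interval hugs zero and both arms are above the assay's floor, there is little distortion in that particular measurement.

Send the reviewer A−B as the answer, with the two components beside it.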